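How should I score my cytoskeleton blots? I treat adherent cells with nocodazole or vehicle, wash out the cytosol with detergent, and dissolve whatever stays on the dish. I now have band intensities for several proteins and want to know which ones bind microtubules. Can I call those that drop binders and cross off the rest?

Best answer: Each band is made of protein from everything that survives the detergent, which includes nuclei and other insoluble structures as well as microtubules. Nocodazole can change what all of them hold, so:

Change in band = gain on other structures − loss from microtubules.

Your rule could cross off dynein, a microtubule motor. In this preparation tubulin falls while dynein, dynactin, BICD2 and LIS1 go up, apparently because they collect on the nuclear envelope, which stays on the dish.

Check first that tubulin and either EML4 or MAP4 have dropped, and avoid dynein as a loading or positive control. Then score decreases as candidate binders, increases as possible relocation, and flat bands as unresolved. Relocation is more convincing when several members of a complex rise together. Finally, stain treated and untreated cells, both intact and extracted, looking first at the nuclear rim for anything that rose.

Don't cross anything off, since weak binders can also wash away. The fractionation evidence rests on one human line, so let the staining tell you what happens in yours.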